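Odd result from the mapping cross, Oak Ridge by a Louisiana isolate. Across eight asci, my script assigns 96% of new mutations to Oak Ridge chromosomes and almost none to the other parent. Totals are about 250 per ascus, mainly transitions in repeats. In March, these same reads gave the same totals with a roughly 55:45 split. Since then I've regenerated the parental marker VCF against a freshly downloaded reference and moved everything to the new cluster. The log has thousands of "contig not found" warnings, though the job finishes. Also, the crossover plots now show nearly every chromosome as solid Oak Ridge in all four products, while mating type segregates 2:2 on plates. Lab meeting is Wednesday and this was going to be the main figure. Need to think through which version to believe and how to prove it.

March is the version to believe, pending one check. Solid Oak Ridge in all four products can't be right when mating type segregates 2:2. My best bet is that the new reference names its contigs differently, so marker lookups fail and my script defaults to Oak Ridge. That would leave mutation totals intact while wrecking both parental assignments and crossover plots.

The quickest test is to compare names and lengths from samtools idxstats on one BAM with the new reference index and the contigs in both marker VCFs. If only the names differ, and sequence checksums agree, I can fix the VCF with bcftools annotate --rename-chrs and reindex. If the sequences differ, it's another assembly version, and I need to regenerate the markers against the March reference. If everything matches, I'll check which file triggers the warnings, since the cluster job may be picking up a wrong path or stale index.

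To prove the cause, I'll preserve both sets of outputs and run one ascus on the new cluster with the March, new and corrected VCFs. If only the uncorrected new one fails, the cluster is cleared. If all three fail, I'll compare paths and tool versions.

March also has to pass on its own merits. Markers should segregate 2:2 nearly everywhere, crossovers should be reciprocal, and the genotype around mat on linkage group I should match the plates. I'll inspect about ten mutations per parent in IGV, using well-mapped reads and unique flanking markers. Because RIP precedes meiosis, most should appear in two of the four products, both with the same local haplotype.

Before rerunning all eight asci, I'll make missing contigs a fatal error and label mutations without informative markers as unassigned. Wednesday's figure will be the corrected run, showing each ascus and its unassigned fraction. If that isn't ready, I'll show March as provisional and leave the 96% out.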